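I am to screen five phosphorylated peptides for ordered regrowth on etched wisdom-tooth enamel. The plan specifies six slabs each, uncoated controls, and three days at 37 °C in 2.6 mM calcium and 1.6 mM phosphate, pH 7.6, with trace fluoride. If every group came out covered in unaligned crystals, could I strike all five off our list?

Everything here rests on one generous dose of starting material. I know that plenty can backfire by promoting something destructive. Too many donor bacteria in a plasmid transfer kill recipients through repeated mating, so fewer edited cells emerge.

My oversupply would be the ions, which probably precipitate unaided and bury any guided growth. Good and bad peptides would fail together, and I might discard the best one.

So I couldn't strike any off. A strongly supersaturated buffer can leave disorder even on a capable template, fluoride notwithstanding. I'll run the screen in artificial saliva, note its composition, and change it daily for about six days, adding an unmodified-peptide control. Once the controls stay nearly bare, I'll judge each candidate by alignment in cross-section and by hardness recovery.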